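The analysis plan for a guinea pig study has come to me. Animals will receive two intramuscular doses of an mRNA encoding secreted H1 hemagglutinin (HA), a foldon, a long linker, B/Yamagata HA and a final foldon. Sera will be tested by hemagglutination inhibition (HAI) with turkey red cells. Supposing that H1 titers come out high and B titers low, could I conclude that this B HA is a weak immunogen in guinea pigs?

I would be comparing two things that differ in both identity and location. In a joined protein, the rear domain has a tether where the front one has a free terminus, which may affect how it folds. Poor performance could belong to the slot as easily as to its occupant.

Here B HA has the rear slot. In mice, B/Victoria HA loses HAI potency behind other antigens, even between foldons, for reasons still unconfirmed. Mine is another lineage in another host, so I have grounds only for suspicion. Still, strong H1 titers would show that delivery worked without showing that B HA was properly presented, and I might discard a good antigen.

I couldn't draw that conclusion from this design. I'll ask for B HA directly after the signal peptide as our default, with H1 and any additions downstream. We should verify full-length secretion, then compare both orders with separately encoded HAs, measuring both HAI responses. Recovery when B leads would implicate position. Only if B stays low when leading and when encoded alone will I consider the antigen itself weak.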